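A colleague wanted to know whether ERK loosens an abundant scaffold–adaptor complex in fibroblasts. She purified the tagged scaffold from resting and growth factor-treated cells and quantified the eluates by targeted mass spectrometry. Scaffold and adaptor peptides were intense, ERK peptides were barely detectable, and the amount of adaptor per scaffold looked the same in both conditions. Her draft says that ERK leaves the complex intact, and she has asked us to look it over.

Flat data like these arise both when nothing happens and when a change is confined to the few complexes holding the kinase. Purifying the scaffold samples every complex. If a fraction f carries ERK and a proportion d of those lose the adaptor, the ratio drops by about f × d. Halving the adaptor in one complex per hundred moves it by 0.5%, well within the instrument's scatter.

She should repeat the purification with an antibody against total ERK, starting from milligrams of lysate. She needs a buffer that preserves binding, an IgG control and steady inputs. The same peptides will then give her adaptor/scaffold and scaffold/ERK in each condition. If the first falls while the second holds, the bound complexes differ in composition. If both subunits fall together, ERK is just binding less complex.

A lower ratio could also mean that ERK prefers adaptor-free scaffold, and an inhibitor would test whether kinase activity is required. For now, her draft can claim only that the bulk complex shows no detectable change.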